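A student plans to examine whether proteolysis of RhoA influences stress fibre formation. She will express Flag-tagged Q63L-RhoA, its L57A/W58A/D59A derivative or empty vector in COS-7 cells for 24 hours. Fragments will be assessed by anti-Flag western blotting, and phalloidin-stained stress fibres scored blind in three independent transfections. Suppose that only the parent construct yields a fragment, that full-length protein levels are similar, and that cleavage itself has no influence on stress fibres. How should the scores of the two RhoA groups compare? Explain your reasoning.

Let's begin with the parent. Q63L cripples GTP hydrolysis, so RhoA stays active, drives ROCK and mDia, and should give abundant stress fibres. If cleavage is irrelevant and the triple substitution changes only cleavage, we'd expect equal scores.

Now let's mark those residues on the sequence: L57, W58, D59, T60, A61, G62, Q63. D59 is the aspartate of the conserved DxxG motif, equivalent to D57 in Ras, which helps hold the magnesium needed for nucleotide binding. W58 lies between the switch regions at a partner-binding surface, and L57 belongs to a central β-strand. We're removing three side chains from the working core of the GTPase.

Could Q63L compensate? It only prevents hydrolysis of GTP that is already bound, so it cannot restore nucleotide binding or the shape that effectors recognise. Overexpression might hide a mild defect, but this one is likely to be severe. Similar full-length bands don't reassure us either, because inactive protein blots just as well. Even the missing fragment could reflect an altered conformation.

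So we should expect the L57A/W58A/D59A group to score clearly below the Q63L parent, probably near empty vector, even though cleavage has no influence on stress fibres. The student could easily misread this as evidence that proteolysis is required. She should compare the two proteins in a Rhotekin-RBD pull-down, and test the role of cleavage only with a resistant variant that retains GTP loading and effector binding.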